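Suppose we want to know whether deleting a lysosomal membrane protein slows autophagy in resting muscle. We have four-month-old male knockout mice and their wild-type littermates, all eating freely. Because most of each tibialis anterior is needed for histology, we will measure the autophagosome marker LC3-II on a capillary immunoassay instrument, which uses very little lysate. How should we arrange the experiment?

A single LC3-II peak mixes production with clearance, so you need to restrict clearance. Give colchicine intraperitoneally, 0.4 mg/kg daily for two days, and subtract the normalized peak area of vehicle controls. That difference estimates flux, and it usually shows up in fed mice.

But labs get differing results, and no instrument can measure a rise that never occurred. If your wild types stay flat, the genotypes may match although you have measured flux in neither. So try fed wild types first, with a loading control and an LC3-II-positive lysate.

What if nothing accumulates? Make sure the instrument detects that lysate, then examine dosing, sensitivity and animal numbers. Leave the dose alone, since 0.6 mg/kg can kill. If everything is sound, call basal flux unresolved and add colchicine and vehicle groups of both genotypes, fasted during treatment. That produces accumulation in this muscle in males of this age, and you report it as induced flux. The mice lose substantial weight, so they need water, close monitoring, humane endpoints and explicit ethical approval.

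And if the pilot shows a clear rise? Compare your genotypes fed.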